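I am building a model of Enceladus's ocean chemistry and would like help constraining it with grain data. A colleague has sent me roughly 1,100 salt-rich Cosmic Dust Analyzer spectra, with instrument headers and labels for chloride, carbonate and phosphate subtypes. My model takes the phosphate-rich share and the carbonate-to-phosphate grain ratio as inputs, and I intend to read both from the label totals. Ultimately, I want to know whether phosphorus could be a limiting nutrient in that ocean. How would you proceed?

Separate the spectra by how recording was triggered before you calculate either input. A recording starts on the impact charge or when an abundant ion reaches the multiplier. In salty grains that ion is usually Na⁺, which is then omitted along with everything lighter. Chloride and carbonate grains keep their salt-rich label because of their cluster peaks. Phosphate grains lack those clusters, so many may never have reached your colleague's file.

1. Take the mode from the headers, or check whether the early lines, including Na⁺ at 23 u, were recorded. Count each subtype in each mode.

2. Find f, the impact-triggered share of the file. If all k phosphate spectra are impact-triggered, the probability of that happening by chance is f^k. If only most are, use the binomial tail.

3. Given a strong association, keep only the N impact-triggered spectra, with k now counting the phosphate ones among them. Give the model p = k/N with standard error √[p(1−p)/N], or an exact binomial interval if k is small.

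4. Recount carbonate spectra in that same subset and divide by k. The ratio from label totals is probably too high, and multiplying it by f only approximates a recount.

5. Run the model again with the unrestricted share as a conservative low input, and see whether your verdict on phosphorus changes.

With f around a third, label totals would probably understate the phosphate share nearly threefold, pushing your model toward phosphorus scarcity. Work out the factor for your own file.

The explanation rests on few events and has not been tested directly. It also assumes that all subtypes trigger on impact equally often, and you will overcorrect if phosphate grains do so more readily. Check by cropping impact-triggered spectra just after Na⁺ and reclassifying them. Also request the ion-triggered spectra outside the salt-rich class and search them for peaks at 125, 165 and 187 u.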